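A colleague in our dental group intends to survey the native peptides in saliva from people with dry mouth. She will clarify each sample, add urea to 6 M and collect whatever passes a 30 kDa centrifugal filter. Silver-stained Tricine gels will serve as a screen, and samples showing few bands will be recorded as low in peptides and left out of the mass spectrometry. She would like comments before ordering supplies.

Urea is the only extractant here, yet a faint lane is enough to exclude a sample. In sterile acute wound fluid, such filtrates show fewer bands and yield fewer identifications than those made with 0.05% RapiGest added. Saliva may behave differently, and urea could prove adequate for it. I recommend starting with 6 M urea plus 0.05% RapiGest, applied for 30 minutes before filtration, with a few urea-only aliquots alongside to check for a benefit. She should re-extract any faint urea-only sample with the additive before excluding it.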